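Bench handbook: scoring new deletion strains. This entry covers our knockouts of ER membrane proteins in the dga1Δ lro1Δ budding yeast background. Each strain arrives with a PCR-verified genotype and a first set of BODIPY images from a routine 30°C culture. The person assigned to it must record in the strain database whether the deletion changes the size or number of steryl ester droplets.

1. **Regrow at 37°C for 24 hours before scoring**, from OD600 0.1 in inositol-free synthetic medium with 2% glucose. At 30°C, scarce, small droplets hide defects, even most of seipin's. Warmth increases steryl esters and droplet number.
2. Include the parent, its sei1Δ derivative, and 30°C duplicates, because these show whether warming worked.
3. Check viability and stationary phase, since heat sensitivity confounds scoring.
4. Compare full size distributions, because tiny and giant droplets average out.
5. Enter "normal" only if the parent gained droplets and sei1Δ is clearly abnormal. Otherwise the assay was too insensitive.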